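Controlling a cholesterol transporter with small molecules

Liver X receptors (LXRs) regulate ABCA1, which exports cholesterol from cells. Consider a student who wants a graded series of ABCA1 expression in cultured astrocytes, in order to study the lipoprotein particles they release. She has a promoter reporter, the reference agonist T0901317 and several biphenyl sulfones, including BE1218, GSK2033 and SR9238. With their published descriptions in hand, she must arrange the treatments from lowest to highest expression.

The order has to be measured in her astrocytes. Small structural changes alter which coregulators a receptor binds, so one chemical family can contain both activators and suppressors. All three named sulfones have been described as inverse agonists, but in astrocytoma cells BE1218 partially induces an ABCA1 reporter, whereas GSK2033 and SR9238 push it below baseline. This picture is provisional, since it comes from few ligands in tumour lines and, for BE1218, disagrees with earlier reports.

She first obtains concentration-response curves in her experimental medium, including vehicle and T0901317. She starts at or below 1 µM, as higher concentrations of SR9238 and some other ligands can activate nanoluciferase spuriously. Each reading is converted as follows:

Response = 100 × (compound − vehicle)/(T0901317 maximum − vehicle)

A full agonist levels off near 100, a partial agonist levels off at a lower positive value, and a suppressor falls below zero. The responses at the working concentrations define her series, with compounds inside replicate error of one another left tied.

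Next she seeks support from TR-FRET measurements of SRC1 coactivator recruitment to each isoform. Potency at LXRβ tracks cellular ABCA1 potency better than potency at LXRα does. Efficacy still comes from cells, because complete recruitment can yield incomplete induction. Non-recruiters are retested against an agonist, such as 3 µM 24-hydroxycholesterol, to reveal antagonism. Corepressor release cannot settle direction, as the suppressor SR9238 causes it too.

Finally, she verifies endogenous transcripts and viability. Suppression alone does not prove inverse agonism, since endogenous sterols may be antagonised even in stripped serum. Attribution to LXR also needs care, because T0901317 activates PXR and GSK2033 reportedly activates PXR, FXR and RXR. Other promoters and animal work require fresh checks, and hepatic lipogenesis needs its own assay.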